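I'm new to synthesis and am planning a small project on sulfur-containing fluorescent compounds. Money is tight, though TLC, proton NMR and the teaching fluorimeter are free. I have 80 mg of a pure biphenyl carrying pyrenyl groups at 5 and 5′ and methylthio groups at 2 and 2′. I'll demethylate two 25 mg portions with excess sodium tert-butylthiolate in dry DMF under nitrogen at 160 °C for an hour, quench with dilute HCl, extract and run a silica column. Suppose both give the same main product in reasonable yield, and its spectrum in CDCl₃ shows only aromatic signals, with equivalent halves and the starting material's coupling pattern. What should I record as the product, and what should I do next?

Losing the methyl signals without gaining an SH signal argues against the dithiol, since aromatic SH protons usually appear near 3.5 ppm in CDCl₃. The tempting explanation is that air closed the two thiols into a cyclic disulfide, a dibenzodithiin, during workup or chromatography. That is plausible, but your spectrum cannot count sulfur atoms.

Besides removing methyl groups, tert-butylthiolate can donate electrons and attack sulfur, and the aryl thiolate it releases is itself a nucleophile, held beside the other ring's sulfur-bearing carbon. At 160 °C there is a real risk of ring closure with loss of one sulfur, giving a dibenzothiophene. I cannot say confidently which product would dominate. Both have equivalent halves, only aromatic protons and your original coupling pattern, and getting the same result twice would not distinguish them.

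Other possibilities fit less well. Incorporation of tert-butyl groups or DMF-derived dimethylamine would give aliphatic signals, while replacing sulfur with hydrogen would change the coupling. Disulfide polymers would probably give broad or multiple sets of peaks. Fluorescence will not settle the structure either, because both candidates contain pyrene and you have no reference samples. Reduction should separate them, however, since it opens a disulfide and leaves a dibenzothiophene alone.

Record the product as “unassigned, cyclic disulfide or dibenzothiophene”, and keep your remaining 30 mg of starting material. Treat about 2 mg of product with excess sodium borohydride in THF and ethanol under nitrogen, then add excess methyl iodide before admitting air, working under supervision in a hood because it is volatile and toxic. Run a little diphenyl disulfide alongside to show that the reagents work. If TLC and NMR show your original bis(methylthio) compound returning, both sulfurs survived and you can record the disulfide. If the product is unchanged while the control reacts, provisionally record 2,8-dipyrenyldibenzothiophene.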